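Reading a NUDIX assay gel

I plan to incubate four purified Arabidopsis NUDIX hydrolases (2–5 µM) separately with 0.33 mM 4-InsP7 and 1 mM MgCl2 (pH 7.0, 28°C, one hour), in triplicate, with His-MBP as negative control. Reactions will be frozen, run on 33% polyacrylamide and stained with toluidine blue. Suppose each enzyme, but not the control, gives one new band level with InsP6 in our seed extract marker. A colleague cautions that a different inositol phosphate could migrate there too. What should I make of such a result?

If I called this band InsP6 and turned out to be wrong, the mistake would lie in equating mobility with structure, which neither the marker nor His-MBP checks. So what else could form from pure 4-InsP7?

The gel separates largely by phosphate number, so ordinary InsP5 and lower forms should run ahead of InsP6. The credible impostor is a six-phosphate species that retains the diphosphate but has lost a monoester phosphate elsewhere. Making it would require phytase-like chemistry, whereas NUDIX hydrolases characteristically cleave phosphoanhydride bonds. This substrate has just one such bond, and breaking it gives InsP6. All four enzymes would have to favour the unusual reaction, and its product would also have to comigrate, which seems very unlikely.

Could a bacterial phosphatase have copurified with the enzymes but not the tag? That is possible, but a similarly prepared control argues against it, and I would expect a phytase to produce a ladder of lower phosphates instead of one clean band.

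I would therefore read the result as good evidence that all four enzymes hydrolyse 4-InsP7 to InsP6 under these conditions. The colleague's caution matters in complex extracts, but here the defined substrate tightly limits the products, and fully phosphorylated myo-inositol has no positional isomers to confuse. I would not need further identification for that conclusion, although this assay alone says nothing about substrate preference or activity in the plant.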